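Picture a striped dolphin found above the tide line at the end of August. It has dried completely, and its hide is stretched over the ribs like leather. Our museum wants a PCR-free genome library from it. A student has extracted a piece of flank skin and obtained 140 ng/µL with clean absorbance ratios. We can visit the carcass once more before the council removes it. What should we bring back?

Bring back deep muscle as well, cut from below and behind the dorsal fin. Bag it and freeze it at −20 °C without ethanol. Take enough for several extractions, because its yield is often low. Skin gives more and purer DNA, but concentration tells you almost nothing about fragment length, which this library needs. In a mummified animal, sunlight and weather probably break up the DNA in skin, while muscle lies sheltered. Laboratories have had mixed results with this, so run both extracts on a gel and see which has longer fragments.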